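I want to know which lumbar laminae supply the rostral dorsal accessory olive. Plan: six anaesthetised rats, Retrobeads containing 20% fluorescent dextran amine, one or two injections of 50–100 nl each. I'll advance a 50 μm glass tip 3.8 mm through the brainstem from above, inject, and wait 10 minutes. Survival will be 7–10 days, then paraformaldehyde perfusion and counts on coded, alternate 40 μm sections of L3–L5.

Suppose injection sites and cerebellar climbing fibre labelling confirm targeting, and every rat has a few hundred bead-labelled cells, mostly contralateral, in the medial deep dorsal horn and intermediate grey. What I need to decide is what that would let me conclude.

The first thing I wonder about is the track. The pipette crosses the dorsal medulla and reticular formation, which receive spinal input, so tracer left there could label cells that never reach the olive. To change the answer, though, that leakage would have to supply a large share of a few hundred cells, in the same pattern, in all six rats. A 50 μm tip, small volumes and a ten-minute wait all limit reflux, and latex beads diffuse very little, so any substantial deposit would be visible in the injection-site sections. The dextran can spread further, but the counted cells are identified by beads. I would also expect substantial reticular uptake to give a more bilateral pattern with more ventral cells in laminae VII and VIII, and gracile uptake to label mainly ipsilateral laminae III and IV. A few stray cells are possible, but they are unlikely to create this distribution.

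I also wonder about axons passing the olive. Beads are taken up poorly by intact fibres of passage, although damaged ones can take them up. A fine tip and only one or two injections should keep that contribution small. The climbing fibre labelling provides separate evidence that the injection involved the intended olivary cells, while the compact bead deposit defines where retrograde uptake occurred. The mostly crossed labelling also fits the known course of the spino-olivary pathway.

I would therefore conclude that the direct L3–L5 projection to the injected rostral dorsal accessory olive arises mainly from the contralateral medial deep dorsal horn and intermediate grey, approximately medial laminae V–VI and adjoining VII, with exact boundaries assigned from the sections. I would report each lamina's share per rat alongside the injection-site reconstructions. The counts describe the sampled population rather than its total size, but the laminar conclusion stands.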